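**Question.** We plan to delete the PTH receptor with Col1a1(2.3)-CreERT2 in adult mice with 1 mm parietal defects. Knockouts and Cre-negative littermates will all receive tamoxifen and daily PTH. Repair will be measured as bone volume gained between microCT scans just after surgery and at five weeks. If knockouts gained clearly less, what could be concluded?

**Model answer.** One might worry that knockouts simply start with less bone, but each mouse is measured against its own first scan.

The readout does merge several sources of growth, and such totals understate a change when only one source is affected. This happens with SMA-CreERT2, which barely reaches the dural surface, where about 60% of new bone forms. With that driver, outer, leading-edge and dural bone must be traced separately and tested where recombination occurs.

That dilution requires a large compartment that escapes deletion. Col1a1(2.3)-CreERT2, however, is a broad osteoblast driver, and deleting this receptor with it reduces bone at all three sites. Pooled microCT is therefore suitable as planned. Compare the gains with mice as the replicates, and conclude that osteoblast-lineage cells need the receptor for full repair under PTH treatment.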